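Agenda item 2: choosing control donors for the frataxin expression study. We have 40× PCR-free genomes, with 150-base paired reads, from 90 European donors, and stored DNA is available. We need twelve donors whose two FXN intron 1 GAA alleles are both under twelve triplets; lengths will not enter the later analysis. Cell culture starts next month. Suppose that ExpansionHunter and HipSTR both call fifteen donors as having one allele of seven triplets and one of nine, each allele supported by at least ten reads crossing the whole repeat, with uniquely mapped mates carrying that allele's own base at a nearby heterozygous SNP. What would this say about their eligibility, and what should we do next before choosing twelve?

If one of these donors later proved to carry a long allele, how would I have missed it? The usual route is that an expansion yields no spanning reads, so the caller sees only the short allele and reports it twice. Agreement between two programs would offer limited comfort, since they use the same reads. What I am really trusting is that both chromosomes have been seen.

Here, though, there are two different lengths. Seven and nine triplets occupy only 21 and 27 bases, leaving ample flank within a 150-base read. Could the seven be stutter from the nine, with an expansion hiding opposite? That would require at least ten reads with the same two-triplet error in a PCR-free library. Their mates would also have to carry the other SNP base consistently, which stutter cannot arrange.

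The repeat lies in an Alu element beside an A-rich tract, so I should consider reads borrowed from elsewhere. Uniquely mapped mates tie them to FXN, however, and the SNP assigns them to separate haplotypes. Ambiguity at the repeat boundary might shift a count by one, which still leaves nine below twelve. A concealed third allele would require a duplication or substantial mosaicism. Nothing suggests either, and repeats this short are stable.

Stored DNA makes long-range or repeat-primed PCR easy, but those assays would be looking for an unobserved allele when both are already accounted for. Finer sizing would add nothing either, because the lengths serve only to establish eligibility.

I am very confident that all fifteen donors meet the criterion. Choose twelve on the study's ordinary matching and practical grounds, keep three in reserve, and proceed to culture next month without further repeat testing.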